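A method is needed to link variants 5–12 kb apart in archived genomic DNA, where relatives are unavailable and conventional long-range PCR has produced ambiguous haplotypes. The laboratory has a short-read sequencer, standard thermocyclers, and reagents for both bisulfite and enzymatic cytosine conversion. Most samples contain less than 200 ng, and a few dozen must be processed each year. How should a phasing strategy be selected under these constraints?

Limiting dilution followed by short-read sequencing is the best first choice. The ambiguous haplotypes probably reflect chimeras formed between alleles during PCR, and amplifying single molecules separately removes that opportunity while using very little DNA.

Fragment length should be checked first, since no method can link variants that no longer share a molecule. Suitable samples can then be distributed across 96 wells at about 0.3 amplifiable copies per well, nominally 1 pg of human DNA, although archived material needs titrating upwards. For known variants, multiplex short amplicons over each site, barcode the wells and score which alleles occur together. Discard mixed wells and require several concordant observations of each haplotype. Broken molecules cause chance pairings, so degraded samples need more wells at lower occupancy. If the intervening sequence matters, use nested long PCR on the diluted molecules instead.

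Random cytosine marking becomes attractive when complete assembly of a repetitive region is required, but it takes considerable development for a few dozen samples a year. Enzymatic conversion would be preferable there, because standard bisulfite treatment fragments DNA well below 5 kb. Outsourced droplet digital PCR linkage is a good alternative when the same variant pairs recur.

Validate with a reference sample of known phase, and keep dilution work away from earlier PCR products, since one contaminating molecule can mimic a haplotype.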